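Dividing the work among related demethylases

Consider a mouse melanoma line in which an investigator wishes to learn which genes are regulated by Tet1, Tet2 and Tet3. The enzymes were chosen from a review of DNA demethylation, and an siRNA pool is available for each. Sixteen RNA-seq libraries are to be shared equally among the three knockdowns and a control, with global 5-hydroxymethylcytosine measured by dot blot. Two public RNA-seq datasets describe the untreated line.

The targets came from a review, and nothing yet shows that these cells make them. Cancer lines can lack even widespread chromatin enzymes. Human HepG2 cells, for instance, carry NSD1 mRNA at around a hundredth of the TBP level or less, despite published NSD1 phenotypes. An siRNA against a missing enzyme still disturbs unintended transcripts, which pass for target genes, while the unchanged mark passes for redundancy.

Expression must therefore be established before libraries are assigned. In both public datasets, calculate parts per million as 1,000,000 × gene value ÷ protein-coding total, and compare each Tet gene with Tbp. Values under about 1 are suspect.

Because scarce RNA does not prove that protein is absent, test the laboratory's own stock by western blot as well as RT-qPCR. Include an expressing line and a control lacking reverse transcriptase, and examine raw Ct values.

Should one enzyme be undetectable, give its four libraries to a double knockdown of the others, at the same total siRNA dose. Sequence once each remaining target has fallen from a clearly measurable baseline.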